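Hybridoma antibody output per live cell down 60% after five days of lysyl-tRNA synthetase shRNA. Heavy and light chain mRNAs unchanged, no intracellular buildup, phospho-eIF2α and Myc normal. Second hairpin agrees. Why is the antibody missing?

Most likely it isn't being made, because a shortage of charged lysyl-tRNA is slowing translation generally. Normal phospho-eIF2α and Myc don't exclude even a severe slowdown, since neither measures synthesis rate.

1. Test overall translation first. Give equal numbers of live cells 10 µg/mL puromycin for 10 minutes, then blot with anti-puromycin against a total protein stain. Include control shRNA and cycloheximide-pretreated cells. Use a directly conjugated antibody, since anti-mouse secondaries can detect your hybridoma's own chains. A drop approaching 60% would largely explain the loss.

2. If overall synthesis holds up, immunoglobulin translation may be especially sensitive. Pulse for 10 minutes with 35S-methionine/cysteine and compare immunoprecipitated chains with total TCA-precipitable counts. This also settles an ambiguous puromycin result, which can understate slowed elongation.

3. If the chains are made normally, they may be degraded too quickly to accumulate. Chase for up to four hours with 10 µM MG132 or 100 nM bafilomycin A1, sampling cells and medium. Recovery points to ER-associated or lysosomal degradation, respectively.

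If translation is down, try day two or three, or a weaker knockdown, to see whether antibody falls before bulk synthesis does. Also titrate cycloheximide in control cells to match the slowdown. Since cells adapt over days, treat for as long as the knockdown, replacing drug and medium daily, then collect antibody for four hours in fresh medium with drug. A similar loss means you need no antibody-specific mechanism.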